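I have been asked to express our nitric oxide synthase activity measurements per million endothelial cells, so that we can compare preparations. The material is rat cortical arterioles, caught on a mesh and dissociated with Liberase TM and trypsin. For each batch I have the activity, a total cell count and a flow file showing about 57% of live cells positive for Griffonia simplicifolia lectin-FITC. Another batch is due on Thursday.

Everything rests on the denominator, and I should not get it by multiplying total cells by 0.57. Although this lectin marks endothelium in mouse brain, in this kind of rat digest it can bind smooth muscle while missing the CD31-positive cells. My 57% is probably muscle. Using it could inflate the endothelial count twofold or more, making activity per cell look half as large or less.

Findings vary between labs, so I will test Thursday's batch with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b in a separate color. Distinct lectin-only and CD31-only populations would support my reading, and Acta2 and Myh11 enrichment in sorted lectin-positive cells would confirm it.

The number I need is total live cells multiplied by the fraction of live singlets that are CD31-positive and CD11b-negative. I will divide activity by that number in millions.

The older files cannot supply it, since their lectin-negative cells are also a mixture. I will label their 57% as presumptive smooth muscle and leave those batches unnormalized.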